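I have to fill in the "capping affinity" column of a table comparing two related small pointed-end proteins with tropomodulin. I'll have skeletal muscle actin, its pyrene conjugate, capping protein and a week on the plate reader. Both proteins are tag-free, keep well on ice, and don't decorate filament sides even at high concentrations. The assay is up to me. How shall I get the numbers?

Side binding, which can stabilize filaments without capping them, is what colleagues will ask about first, and it's already excluded.

That still leaves a single column for something with two functions. A half-effective dose belongs to the function tested. When a reaction can go forward or backward, there is no guarantee that an inhibitor restrains both equally, even if the customary standard happens to.

Tropomodulin is such a standard, with midpoints near 0.1 to 0.2 µM for both growth and shrinkage. It would look perfectly normal in a depolymerization assay while my two proteins might be entered as dozens of times weaker, despite blocking growth just as well or better. Some small cappers do inhibit addition at about 100- to 250-fold lower concentrations than loss. The mechanism is unknown and the evidence is confined to one family in vitro, so I can't calculate either number from the other.

The depolymerization midpoint can't go in as an affinity, then, and elongation comes first. I'll incubate seeds (0.8 µM F-actin, 8 nM capping protein) with each of the three proteins in threefold steps from 2 nM into the micromolar range, add 2 µM monomer at 8% label, and take initial slopes. For loss, I'll incubate them with 10 µM F-actin (20% label, 0.1 µM capping protein), dilute below 0.6 µM, and fit exponentials. The table gets two columns: apparent dissociation constant from elongation, and half-maximal inhibitory concentration from depolymerization.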